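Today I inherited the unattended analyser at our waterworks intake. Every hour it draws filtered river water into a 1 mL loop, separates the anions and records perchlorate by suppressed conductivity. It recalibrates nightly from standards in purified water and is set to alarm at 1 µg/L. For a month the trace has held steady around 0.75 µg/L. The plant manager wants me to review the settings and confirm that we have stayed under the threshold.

Run a 1 µg/L spike in similar perchlorate-free water through the analyser before reassuring anyone. That is my first task, because the river's common anions can swamp the small perchlorate peak with their tail and cut readings by 30–50%. Big loops and trace levels suffer most, however steady the trace. Reports from other laboratories are inconsistent, so I need our own recovery, which is the spike's response divided by an equal purified-water standard's. Should it be 60%, then 0.75/0.60 gives 1.25 µg/L, and I must report a probable exceedance pending independent confirmation.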